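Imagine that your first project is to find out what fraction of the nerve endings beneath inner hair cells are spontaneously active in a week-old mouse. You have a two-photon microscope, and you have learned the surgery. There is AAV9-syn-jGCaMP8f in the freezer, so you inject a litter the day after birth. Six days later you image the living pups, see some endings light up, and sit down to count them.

Before you count, change your labelling. Use Snap25-GCaMP6s, or cross NeuroD1-Cre with a Cre-dependent GCaMP6f line. Why choose an older sensor? With that injection, you risk missing around nine in ten of the events a transgenic would reveal, so active endings look silent. The likely reason is that too little indicator yields too few photons. That explanation is still provisional, so plot event rate against resting brightness yourself. Then film your transgenics for five minutes or more per field, divide active terminals by visible terminals, and state how long you watched.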